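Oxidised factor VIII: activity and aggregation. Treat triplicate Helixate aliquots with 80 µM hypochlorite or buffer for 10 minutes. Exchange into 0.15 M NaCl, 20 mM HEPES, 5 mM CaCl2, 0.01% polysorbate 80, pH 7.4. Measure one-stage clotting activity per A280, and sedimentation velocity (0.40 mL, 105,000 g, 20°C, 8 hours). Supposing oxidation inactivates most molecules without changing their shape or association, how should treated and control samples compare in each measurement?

The two measurements report different properties. Clotting activity per A280 reflects how well the protein functions, whereas sedimentation reflects its mass and friction in solution. Oxidising a few critical side chains, particularly methionines, can disable a binding surface while adding only 16 Da per oxygen to a protein of roughly 200 to 280 kDa.

One concern is that eight hours in the centrifuge could alter the protein, so that the sedimenting material no longer represents what was assayed. To change the comparison, a substantial fraction would have to dissociate or aggregate during the run. That is unlikely at 20°C and pH 7.4, with 5 mM calcium supporting heavy and light chain association and polysorbate limiting surface losses. A species of roughly 7 to 8 S moves about 0.3 cm per hour at this field, so most of the boundary information is collected within the first four hours or so. Modest activity loss later in the run would matter little.

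A second concern is that buffer components could distort A280. Polysorbate 80 absorbs weakly at this wavelength, but at 0.01% a matched buffer blank should leave only a small error. Oxidation of tryptophan can also change the extinction coefficient. However, concealing the inactivation of most molecules would require absorbance to fall severalfold, which is implausible for mild oxidation that leaves the structure intact.

The treated samples should therefore show much lower clotting activity per A280, roughly in proportion to the fraction still active. For example, 80% inactivation would leave about 20% of control specific activity. The sedimentation distributions should be essentially superimposable, with the same main peak position and proportion, and no increase in fast aggregates or slow dissociated chains. Together, these results would indicate inactivation without aggregation or gross structural change, although small local changes would remain undetected.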